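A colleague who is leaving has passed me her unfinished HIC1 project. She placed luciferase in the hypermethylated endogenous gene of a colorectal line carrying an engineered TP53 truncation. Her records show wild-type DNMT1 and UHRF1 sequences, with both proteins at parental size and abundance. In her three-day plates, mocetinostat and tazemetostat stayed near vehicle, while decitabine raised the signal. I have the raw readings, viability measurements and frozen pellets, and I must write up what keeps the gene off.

Most people would first read this as a gene held off by DNA methylation, which has to be loosened before histone-directed drugs can do much. I think that is right here.

The case that would make me hesitate is a line with scarce, truncated DNMT1. There, methylation can persist while silencing weakens, and an EZH2 or class I HDAC inhibitor alone can give around tenfold induction or more. Poor recruitment of repressors is the suspected reason, although the evidence is narrow. The truncation in this line is in TP53, however, and DNMT1 is normal in sequence, size and amount. I can proceed with the ordinary analysis.

First, I will subtract the cell-free blank from the raw readings and check that the vehicle wells are measurably above it, since a denominator near zero would make the ratios unstable.

Second, I will inspect viability and flag doses that killed many cells, so that I do not mistake cell loss for a lack of induction.

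Third, I will calculate treated signal over vehicle signal for each plate, then plot the ratios against dose with the spread across independent repeats.

Fourth, I will send the vehicle and decitabine pellets for promoter bisulfite sequencing. I expect methylation to fall, but I want it measured before the report says so.

Fifth, I will check by qPCR that HIC1 transcript follows the luciferase signal.

Finally, if those results agree, I will write that silencing at this locus depends on DNA methylation and that EZH2 or class I HDAC inhibition alone was insufficient at the doses and time tested. I will not claim that histone marks play no part, because these plates cannot show that. The flat single-agent curves are what intact DNMT1 would lead me to expect, and they give me no reason to delay the report.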